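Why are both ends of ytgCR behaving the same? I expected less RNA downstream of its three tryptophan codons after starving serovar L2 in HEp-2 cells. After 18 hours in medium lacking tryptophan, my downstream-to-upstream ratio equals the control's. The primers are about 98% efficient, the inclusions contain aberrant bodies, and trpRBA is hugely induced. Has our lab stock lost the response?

Your stock may be fine. Dropout medium can give persistence and roughly hundredfold trpRBA induction without ytgCR polarity. Residual host tryptophan probably sustains tRNA charging, although that is an inference from limited evidence.

Test this by comparing complete medium, dropout plus vehicle, and dropout plus 120 µM indolmycin. Back it up with interferon-gamma, titrating around 0.5 ng/mL. Use a decrease in ytgD:ytgA against complete medium as your positive control, because your present markers cannot show that conditions support polarity. Question the stock only if that control responds and ytgCR stays flat under indolmycin.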